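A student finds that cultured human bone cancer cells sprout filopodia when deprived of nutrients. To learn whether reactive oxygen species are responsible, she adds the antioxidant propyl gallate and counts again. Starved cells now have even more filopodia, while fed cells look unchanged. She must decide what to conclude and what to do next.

**How do these counts arise?** Starved cells probably release superoxide. Propyl gallate apparently mimics superoxide dismutase, supplying more extracellular H₂O₂, the actual signal. Its failure to inhibit therefore cannot exclude ROS.

**What should she do?** She should starve cells for two hours with and without 60 µg/mL catalase, repeat that pair with 20 µM propyl gallate, and give fed cells nontoxic H₂O₂ (0.2 mM for U2OS).

**What would support H₂O₂ mediation?** Catalase, which destroys H₂O₂, would suppress induction and cancel the enhancement, while added peroxide would reproduce the response.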